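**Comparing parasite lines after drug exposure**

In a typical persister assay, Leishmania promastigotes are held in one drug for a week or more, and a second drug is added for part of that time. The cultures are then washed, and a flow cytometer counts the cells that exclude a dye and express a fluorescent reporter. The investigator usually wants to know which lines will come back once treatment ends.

Answering this requires following the cultures. Quiescent cells can retain their membranes and reporter protein after losing the ability to divide, whereas a barely detectable remnant can repopulate a flask. Staining can even rank lines backwards.

For every line, dose and schedule, keep independent washed cultures in drug-free medium, alongside first-drug-only controls. Inspect them weekly for multiplication. Estimate recovery as cultures regrown by a fixed day divided by cultures followed, and attach a binomial interval. Keep negative cultures longer, but credit recovery only when you observe it.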